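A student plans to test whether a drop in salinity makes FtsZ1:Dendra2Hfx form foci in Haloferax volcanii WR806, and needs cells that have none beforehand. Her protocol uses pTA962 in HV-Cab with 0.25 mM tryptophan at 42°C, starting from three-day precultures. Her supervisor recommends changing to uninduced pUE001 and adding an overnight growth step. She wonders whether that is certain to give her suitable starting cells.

**1. What would she see without making these changes?**

Most stationary pTA962 cells would already have a large, bright focus before the salinity changed. Regrowth with tryptophan would leave foci in about half the cells even after 18 hours. Changing to uninduced pUE001 without regrowth would also fall short, since a similar share of those stationary cells have foci. Theirs are several small spots with roughly one tenth the brightness, a difference she would miss by merely counting positive cells.

**2. Will the recommendation work?**

Yes. For this fusion, strain and growth regime, the dim spots disappear within 12 hours of tryptophan-free regrowth. The price is a weaker signal, with only faint midcell rings left at 18 hours. It remains an open question whether the bright foci come from overproduction during continuous induction or depend on the higher-output pTA962 system. Her new procedure avoids both, so its success does not depend on the answer.

**3. What exactly should she do?**

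She should grow WR806 carrying the pUE001 construct in HV-Cab with 0.45 mM uracil and 0.16 mM thymidine, omitting tryptophan from the first preculture onward. The host cannot make tryptophan by itself, but trpA on the plasmid restores that ability. She should then dilute the stationary cells into fresh tryptophan-free medium and grow them at 42°C for 12 to 18 hours.

At the microscope, she needs one set of acquisition settings that detects weak spots and leaves strong ones unsaturated, with supplemented plasmid-free cells to establish background. She should record the number, size and brightness of spots together with the proportion of cells containing them, and count ordinary rings separately. With those baseline images taken, she should lower the salinity and measure again in the same way.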